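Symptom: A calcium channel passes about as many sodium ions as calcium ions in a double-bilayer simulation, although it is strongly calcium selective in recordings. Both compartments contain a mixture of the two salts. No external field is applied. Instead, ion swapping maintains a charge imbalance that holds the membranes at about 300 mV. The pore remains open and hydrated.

The usual response is to refit the ion parameters, but that assumes the ratio is independent of voltage. Simulated calcium selectivity can fall more than tenfold between 100 and 200 mV, and a charge imbalance drives ions just as an applied field does. Reduce the imbalance until the potential profile shows about 100 mV or less across each membrane, allowing for any charge scaling. Recover events through longer runs and replicates. Thresholds may vary between models, so recount before changing parameters, and compare ratios only at matched effective voltage.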